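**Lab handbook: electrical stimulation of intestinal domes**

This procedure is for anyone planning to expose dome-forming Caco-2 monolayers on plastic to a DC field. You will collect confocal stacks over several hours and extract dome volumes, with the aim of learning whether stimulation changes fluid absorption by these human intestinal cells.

1. Film the surrounding monolayer too. Some epithelial domes deflate during field-driven migration yet inflate when PI3K inhibition stalls it, and shrinkage alone could reflect transport, leaks or collapse.
2. That switch isn't established for Caco-2, so run field and no-field cultures, each with and without inhibitor. Try 25 µM LY294002 first, with silicone stencils removed, adjusting the dose if migration persists.
3. If untreated domes inflate in the field, omit the inhibitor.
4. Otherwise, select nearly stationary regions blind to volume, to avoid bias. Leak-test shrinking domes, and report swelling beyond drug-only controls as field-driven inflation under PI3K inhibition.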